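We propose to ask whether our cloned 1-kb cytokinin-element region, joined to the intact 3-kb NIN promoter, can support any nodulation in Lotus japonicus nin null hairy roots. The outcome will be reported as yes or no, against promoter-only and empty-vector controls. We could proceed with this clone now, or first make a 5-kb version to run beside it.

Review: This uses a closely trimmed regulatory fragment, and such fragments can work with little margin, probably for lack of supporting flanks. That misleads when someone mutates another site and interprets the failure. With this enhancer, a Cyclops-site mutation eliminates nodules that would persist with 5 kb.

Here, though, the only question is whether any rescue occurs. The short region may well perform below the long one, but nodules on some root systems, with none in the controls, still mean yes. Proceed with the existing clone, count nodulated transgenic root systems in all three groups, and report whether 1 kb can support some rescue.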